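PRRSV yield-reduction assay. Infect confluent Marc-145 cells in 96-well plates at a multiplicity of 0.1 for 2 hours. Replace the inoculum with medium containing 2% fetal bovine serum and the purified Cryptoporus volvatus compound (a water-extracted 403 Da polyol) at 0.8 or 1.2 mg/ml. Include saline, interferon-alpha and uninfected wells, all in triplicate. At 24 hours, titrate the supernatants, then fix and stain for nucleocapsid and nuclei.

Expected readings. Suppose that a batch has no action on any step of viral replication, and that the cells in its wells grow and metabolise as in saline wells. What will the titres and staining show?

Let's start with what we measure. The titre responds to infectious particles in the supernatant, nucleocapsid staining to infected cells, and nuclear staining to the cells still attached. Could an inactive batch lower any of them?

The doses look high, so we consider toxicity, since damaged cells make less virus. But these cells grow and metabolise like the saline controls, which removes that explanation. At 403 Da, we are adding only about 2 to 3 mM, roughly 1% of the medium's osmolarity.

We also carry compound into the titration. To lower the count, it would have to inactivate particles or impair the indicator cells. Nothing here suggests that this polyol disrupts virions, and at the endpoint it will be diluted far below a dose that already leaves cells and replication untouched.

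So at both doses we expect titres matching saline within assay variation, with a similar fraction of nucleocapsid-positive cells, similar staining intensity and similar nuclear counts. Interferon-alpha should lower the titre and the positive fraction, though perhaps incompletely when added after infection. Uninfected wells should show intact nuclei, background staining and no virus. The batch will correctly read as inactive.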